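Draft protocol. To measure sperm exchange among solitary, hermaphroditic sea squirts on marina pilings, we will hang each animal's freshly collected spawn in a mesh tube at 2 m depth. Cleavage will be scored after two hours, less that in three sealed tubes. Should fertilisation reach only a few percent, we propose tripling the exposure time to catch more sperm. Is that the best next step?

Comments. The draft treats any rise in a shared endpoint as a rise in one process. Other routes to that endpoint inflate the estimate, and a control needn't reveal them. In gel shift assays, DNA apparently released from a protein's binding site may merely have been kept from precipitating.

Here the other route is the donor's own sperm, and waiting longer might add selfed embryos that you would report as exchange. In corals able to self, selfing can be delayed for hours, and can account for all of a low count despite negative sealed controls. Your animals may differ, but only offspring genotypes will establish the sperm source. Before adopting longer exposures:

1. Sample tissue from donors and neighbours.
2. Give every donor a sealed control and a batch of washed, sperm-free eggs.
3. Score everything at two and six hours.
4. Genotype larvae and adults, including mothers as candidate fathers.
5. Report total fertilisation multiplied by the outcrossed fraction.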